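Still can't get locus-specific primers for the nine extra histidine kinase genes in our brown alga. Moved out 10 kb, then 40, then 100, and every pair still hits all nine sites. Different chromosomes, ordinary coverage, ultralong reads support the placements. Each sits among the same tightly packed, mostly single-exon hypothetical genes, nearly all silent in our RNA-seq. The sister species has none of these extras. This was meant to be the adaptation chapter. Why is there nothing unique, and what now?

Your kinases are probably inside integrated giant viruses. Phaeoviruses insert genomes of a few hundred kilobases into brown algal chromosomes, encode their own histidine kinases, and have densely packed, mostly intronless genes that are often silent. Even at 100 kb out, you would still be priming within nine nearly identical viral copies.

I'd pause the primer orders and do this:

- Search the neighbouring proteins against EsV-1 and other phaeoviruses, looking for major capsid protein, family B DNA polymerase and packaging ATPase. ViralRecall can help map the regions.
- Align the loci with 500 kb on either side, extending until similarity ends and intron-rich host genes resume. Look for the corresponding empty sites in the sister species.
- Build a kinase tree with viral and algal homologues.
- Design primers across each host and virus junction. These identify the insertions, while your ultralong reads link each kinase to its site.

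If viral markers are absent and the kinases group with host genes, consider segmental duplication or another large mobile element.

If they are viral, remove them from the host expansion count, since copy number alone won't support adaptation. The chapter could instead examine how viral insertions distinguish the two species. Screen more individuals with the junction primers, and check reproductive tissue before calling the elements inactive, because phaeoviruses typically replicate in sporangia and gametangia.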